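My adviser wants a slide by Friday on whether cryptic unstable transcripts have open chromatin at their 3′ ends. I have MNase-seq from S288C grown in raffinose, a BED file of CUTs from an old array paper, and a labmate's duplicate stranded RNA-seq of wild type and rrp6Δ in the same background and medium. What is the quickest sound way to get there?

The usual first move is one average over the BED file, but stable transcripts hiding in it could lend CUTs their 3′ dip. Use your labmate's data first. Normalise to ten million mapped reads, average the duplicates, and confirm entries whose per-base (rrp6Δ + 1)/(wild type + 1) remains around two or higher. Put the whole file, confirmed entries and unconfirmed entries on your slide as separate curves, spanning 500 bp around the ends. Answer from the confirmed curve. If only the unconfirmed group dips, report that CUTs show no well-defined 3′ depleted region.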